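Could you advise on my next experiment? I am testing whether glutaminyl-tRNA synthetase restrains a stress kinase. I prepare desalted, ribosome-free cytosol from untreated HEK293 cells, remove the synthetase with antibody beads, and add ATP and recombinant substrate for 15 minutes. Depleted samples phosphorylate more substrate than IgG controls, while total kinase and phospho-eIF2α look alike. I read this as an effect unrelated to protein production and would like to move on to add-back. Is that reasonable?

Your cytosol has no ribosomes, and you remove the enzyme after lysis. Neither sample is making protein, so a difference in translation cannot explain the difference in kinase activity. Your reading is sound.

Translation becomes a concern when living cells spend days short of a synthetase. Their synthesis can drop severely with no warning from phospho-eIF2α or REDD1, which is why such experiments need metabolic labeling and matched inhibitor treatments. Your cells had their full supply until harvest, so go straight to the add-back.

Divide one preparation into IgG-treated and depleted portions. Supplement depleted aliquots with either storage buffer or purified synthetase, using amounts that span the original concentration. Keep ATP, substrate and volume equal, and confirm that 15 minutes lies within the linear part of the reaction. Quantify phosphorylated over total substrate, then repeat with independent extracts.

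If the purified enzyme restores the lower activity, that supports an inhibitory role in this extract. If it fails, check that it is properly folded and whether the beads also removed a binding partner.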